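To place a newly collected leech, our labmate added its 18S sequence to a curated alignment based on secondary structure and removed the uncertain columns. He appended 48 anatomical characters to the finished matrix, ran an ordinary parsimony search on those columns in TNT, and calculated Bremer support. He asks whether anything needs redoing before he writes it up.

His analysis can stand. Morphology can distort a ribosomal alignment when a program such as POY aligns length-variable sequences while choosing the combined tree, because bases can then move to accommodate anatomy and conceal conflict. His columns were settled before the anatomical characters were added, and his search never changed them, so that feedback cannot occur. Any disagreement between the retained sites and anatomy still costs extra steps. He should report the consensus tree and Bremer values as planned, stating which alignment he used and which columns he removed.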